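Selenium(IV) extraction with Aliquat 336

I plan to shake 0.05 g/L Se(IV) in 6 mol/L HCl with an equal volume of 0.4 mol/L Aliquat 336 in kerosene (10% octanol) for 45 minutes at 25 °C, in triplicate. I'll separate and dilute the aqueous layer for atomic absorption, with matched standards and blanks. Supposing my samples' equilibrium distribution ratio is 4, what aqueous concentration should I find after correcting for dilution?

With equal volumes and a distribution ratio of 4, one fifth of the selenium stays in the aqueous layer, giving 0.05/(1 + 4) = 0.010 g/L.

You would find more than that if shaking stopped short of equilibrium, which would require either poor phase contact or a slow chemical step. Neither is likely here. Shaking disperses this octanol-modified kerosene phase readily, the extractant is in roughly 600-fold molar excess, and extractions of this kind usually equilibrate within minutes, so 45 minutes leaves a comfortable margin.

You should therefore find about 0.010 g/L (10 mg/L) after correcting for dilution, corresponding to 80% extraction.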